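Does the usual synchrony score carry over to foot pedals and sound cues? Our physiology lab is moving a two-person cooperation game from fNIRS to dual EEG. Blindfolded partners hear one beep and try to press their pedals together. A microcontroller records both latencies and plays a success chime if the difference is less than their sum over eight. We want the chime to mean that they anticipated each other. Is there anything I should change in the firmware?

Tighten the tolerance smoothly for fast pedal presses. For each latency RT, measured in seconds from the beep, have the firmware compute A = (exp(RT) − 1)/2.5 if RT < 1.6, and A = RT otherwise. Sound the chime only when |RT1 − RT2| < (A1 + A2)/8. Do not substitute A on the left, because shrinking the difference would cancel the effect.

Feet and beeps have the same weakness as fingers and screens. Two people who stamp as soon as they hear something tend to land close together, so your present rule can congratulate partners who pay each other no attention.

Let participants know that quick responses make the chime harder to earn, without giving away the function or where it switches. Leave room for deliberate timing, such as 5 s of planning and a 6 s timeout, and penalize jumping the beep or failing to press.

This only weakens the shortcut, and mixed reports from other labs mean it may not transfer to your rig. Check by rescoring latencies from people who never played together. True partners should win more often.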